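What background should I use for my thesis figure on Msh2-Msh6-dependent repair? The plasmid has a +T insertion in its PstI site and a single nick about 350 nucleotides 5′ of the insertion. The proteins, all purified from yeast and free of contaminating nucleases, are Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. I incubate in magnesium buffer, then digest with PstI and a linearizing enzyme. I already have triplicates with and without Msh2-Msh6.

Use the reactions without Msh2-Msh6 that you already have.

1. Measure the bands and calculate 100 × fragments / (fragments + full-length linear DNA) for every lane.
2. Subtract each control from its matched complete reaction. This accounts for nonspecific Exo1 excision followed by resynthesis.
3. Plot the mean difference with its spread, and include the raw percentages.

A +T substrate can mislead when the mixture contains active Mlh1-Pms1. PstI nicks the insertion-free strand of the unrepaired site, and an endonuclease nick within about five nucleotides on the other strand then yields fragments without synthesis. That calls for a blank lacking only polymerase, with Msh2-Msh6 retained. Your mixture has no Mlh1-Pms1, and your starting nick is much too distant to complete such a break.

Your polymerase also suits the usual subtraction. With polymerase δ, removing Msh2-Msh6 can increase strand displacement and inflate the control, so mispair dependence is tested with Msh2-Msh6(F337A) instead. Polymerase ε does not displace strands. You can make the figure from your present data.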